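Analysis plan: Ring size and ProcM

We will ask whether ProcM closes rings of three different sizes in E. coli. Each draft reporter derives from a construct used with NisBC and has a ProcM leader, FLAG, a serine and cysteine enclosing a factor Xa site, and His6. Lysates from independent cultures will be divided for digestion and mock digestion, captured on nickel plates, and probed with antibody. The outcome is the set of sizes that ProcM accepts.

The primary analysis will use reporters rebuilt with HA in place of FLAG, with the drafts run in parallel. ProcM encounters the tags as part of its substrate, and acidic FLAG can prevent cyclization of a core that NisBC accepts. Using the drafts alone could make all three sizes seem unacceptable. We will also check linkers for clustered charge.

For each culture, resistance will be 100 times the digested signal divided by the mock signal. Each construct will be judged against its no-ProcM control and both alanine ring mutants. Reduced but persistent resistance in a threonine variant will support enzymatic closure.

A size that succeeds with HA and fails with FLAG will count as accepted. We will call this a tag effect without attributing it to charge, since the evidence is limited and the tags differ in other ways. If both versions fail throughout, we will test a natural substrate for 18 Da losses and confirm rings by fragmentation. Accepted sizes will be retested in any eventual fusion.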